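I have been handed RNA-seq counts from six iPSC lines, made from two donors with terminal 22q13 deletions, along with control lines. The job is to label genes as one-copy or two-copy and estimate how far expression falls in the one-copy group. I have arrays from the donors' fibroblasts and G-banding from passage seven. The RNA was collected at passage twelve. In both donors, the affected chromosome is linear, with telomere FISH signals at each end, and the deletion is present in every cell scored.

Can I carry the fibroblast breakpoints over to these lines? I could not if the deletions were on ring chromosomes. Sister chromatid exchange in a ring can produce dicentric or interlocked structures that break or get lost. An iPSC line can then shed large segments even though the fibroblasts were stable and every metaphase still shows a ring. In that case, I would need a SNP array for each line from the same harvest as its RNA.

These chromosomes are linear and capped at both ends, however. An ordinary exchange between linear sister chromatids leaves them free to separate, so that source of instability is absent. Nothing suggests donor mosaicism either. The donor arrays and routine karyotypes are a sound basis for the labels.

I will put the breakpoints and gene annotation on the same genome build, label genes inside each donor's deletion as one-copy, and label unaffected autosomal genes as two-copy. Genes cut by a breakpoint get their own flag. Then I will compare expression with the controls, accounting for clones that share a donor.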